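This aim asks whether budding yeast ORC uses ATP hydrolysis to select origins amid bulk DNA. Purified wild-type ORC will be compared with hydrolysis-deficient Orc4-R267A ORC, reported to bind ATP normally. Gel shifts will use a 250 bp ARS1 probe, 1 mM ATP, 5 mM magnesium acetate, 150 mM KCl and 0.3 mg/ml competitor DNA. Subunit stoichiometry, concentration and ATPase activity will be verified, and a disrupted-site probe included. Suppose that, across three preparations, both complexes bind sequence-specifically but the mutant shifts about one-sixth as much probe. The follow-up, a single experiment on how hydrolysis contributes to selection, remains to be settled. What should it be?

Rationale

A sixfold loss of shifted probe invites the reading that hydrolysis helps ORC escape bulk DNA and find origins, which would suggest a competitor titration next. That experiment is informative only if the deficit comes from lost hydrolysis, so the other possible sources need weighing first.

A poor preparation is unlikely, given three concordant purifications with verified stoichiometry and concentration. Nucleotide supply is also an unlikely cause. ATP chelates magnesium, but about 4 mM remains available, and 1 mM ATP should saturate both complexes. The salt and competitor make the assay stringent and could magnify a modest difference in affinity, but they would magnify it whatever its origin. Sensitivity to competitor would therefore not identify a mechanism.

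The substitution itself is harder to dismiss. Arg267 is the arginine finger that Orc4 extends toward the ATP bound by Orc1. Besides promoting catalysis, it contacts the terminal phosphate across a subunit interface, and origin recognition depends on the ATP-bound arrangement of those subunits. Removing it could leave nucleotide binding normal while weakening the coupling between bound ATP and DNA grip. None of the planned checks would detect this. Moreover, origin DNA suppresses ORC's ATPase, which fits a complex that holds its site with ATP intact. There is thus a substantial risk that the mutant binds poorly for reasons unrelated to turnover.

The follow-up will therefore block hydrolysis by a second route, comparing wild-type and mutant ORC with ATP or ATPγS in one gel-shift protein titration under the existing conditions. Nucleotide will be added before DNA to allow exchange, and the analogue will be checked for contaminating ADP. If wild type binds well with ATPγS while the mutant stays weak with both nucleotides, the deficit reflects the missing arginine, and normal turnover is unnecessary for selection in this assay. If ATPγS lowers wild type to the mutant's level without further affecting the mutant, a role for hydrolysis gains real support. The first outcome is considerably more likely.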